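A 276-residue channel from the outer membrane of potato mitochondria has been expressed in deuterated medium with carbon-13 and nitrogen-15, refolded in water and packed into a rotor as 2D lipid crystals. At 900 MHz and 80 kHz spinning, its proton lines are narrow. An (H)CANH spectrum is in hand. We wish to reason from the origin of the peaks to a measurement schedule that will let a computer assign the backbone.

Start with what a conventional peak contains, which is an amide proton, its nitrogen and one carbon. (H)CANH, (H)CO(CA)NH and (H)(CA)CB(CA)NH supply the carbons of residue i. (H)(CO)CA(CO)NH, (H)CONH and (H)(CA)CB(CA)(CO)NH supply those of residue i−1. Only the amide position connects these six observations.

If k amides share a position, their CA and CO shifts can be combined in k² ways, of which k are correct. Each combination may also resemble several potential neighbors. With 276 residues, both difficulties are common despite narrow lines, and automation may settle only around a quarter of the chain.

There are two ways to supply the missing information. The first is to put both carbons in one peak. The 4D (H)COCANH gives CO(i), CA(i), N(i) and H(i), while (H)(CO)CACONH gives CA(i−1), CO(i−1), N(i) and H(i). A link requires seeing the same two carbons from both sides, so both spectra are needed. The second is to match nitrogens instead. The 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH connect each amide to N(i−1) and N(i+1), respectively.

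Both remedies address the same ambiguity, so expect either to bring coverage to about half and further spectra to add much less. Neither restores signals lost through motion or incomplete back-exchange.

The schedule should therefore include the six spectra and one whole pair from the start. With (H)CANH as a reference, test the longer experiments briefly. Take the 4Ds if sensitivity permits, considering nonuniform sampling, and otherwise take the nitrogen pair.

Define the experiments in FLYA's library, allowing 0.07 ppm for protons and 0.4 ppm for heteronuclei. Because the search is stochastic, run it ten times with a population of 50 and 15,000 iterations, and require 80% agreement. Count stretches of at least two residues with at least two assigned backbone atoms apiece.

The fractions above are thinly supported, so find your own plateau by rerunning subsets of the lists. Then confirm every stretch, preferably in the 4Ds, and extend manually.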